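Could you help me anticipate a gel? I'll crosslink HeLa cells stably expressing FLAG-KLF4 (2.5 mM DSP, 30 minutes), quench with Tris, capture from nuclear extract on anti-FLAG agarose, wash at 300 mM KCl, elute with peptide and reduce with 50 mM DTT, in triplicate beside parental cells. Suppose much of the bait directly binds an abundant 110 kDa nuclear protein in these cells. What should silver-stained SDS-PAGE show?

DSP enters cells and joins nearby amines through a spacer of about 12 Å containing a disulfide. Linked partners stay with the bait through the 300 mM KCl washes, and FLAG peptide releases the complexes while leaving most antibody on the beads. DTT then cleaves the spacer, so the proteins run separately at essentially their usual sizes. Incomplete cleavage would leave material high in the gel, but 50 mM DTT with heating in SDS sample buffer is ample.

You should therefore see FLAG-KLF4 at roughly 55–65 kDa and a prominent, separate band near 110 kDa in all three replicates, with both absent or much weaker in the parental lanes. With much of the bait occupied, the partner should be among the strongest bands, although silver staining varies too much between proteins to give a stoichiometry. Expect some fainter specific bands as well, plus background bands shared with the parental sample. To identify the partner, excise the 110 kDa band and the matching parental region for mass spectrometry, using a compatible silver stain.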